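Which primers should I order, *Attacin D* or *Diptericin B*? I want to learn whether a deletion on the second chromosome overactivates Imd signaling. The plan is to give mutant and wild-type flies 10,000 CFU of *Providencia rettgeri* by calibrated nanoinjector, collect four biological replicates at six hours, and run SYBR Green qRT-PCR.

**Best answer:** Uneven dosing would be most people's concern, but a calibrated injector keeps that small. The harder matter is that you are measuring excess during intense stimulation. Once a marker is giving all it can, normal and excessive signaling look alike. That is probably the position of *DptB* in your infected controls, so it could make a real negative regulator seem irrelevant.

Order *AttD*. Under these conditions Diptericins can stay at wild-type levels despite loss of the inhibitors Pirk or Pickle, while *AttD* rises further. With this bacterium it also depends on Imd alone. That matters because shared Toll input can mask a repressor of Relish-only transcription, and the sharing changes from one stimulus to another.

Calculate 2^(−ΔΔCt) against infected wild type, with unchallenged flies of each genotype included. Not every lab sees the same pattern, so run a *pirk* mutant too. If it fails to exceed wild type, change transcripts or try a weaker challenge before trusting a negative.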